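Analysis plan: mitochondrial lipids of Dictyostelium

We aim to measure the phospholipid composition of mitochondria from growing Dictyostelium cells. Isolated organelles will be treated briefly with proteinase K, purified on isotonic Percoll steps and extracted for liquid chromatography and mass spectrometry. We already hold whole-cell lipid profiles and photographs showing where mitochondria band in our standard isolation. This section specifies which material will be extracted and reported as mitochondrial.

A particle bands according to the combined density of everything attached to it. Protease can make intact Acanthamoeba mitochondria settle a step deeper, apparently by freeing them from light foreign membranes. If ours behave similarly, collecting by the old photographs could assign contaminant lipids to mitochondria. Dictyostelium may shift less or not at all, so paired gradients will determine what we extract.

1. We will wash out protease inhibitors and split each isolate, digesting half for 10 minutes at room temperature at a dose that spares intermembrane-space proteins.
2. Both halves will be chilled, given 0.5 mM PMSF and washed.
3. Each will run on 25/35/50% Percoll for one hour at about 42,000 g and 4 °C, with the 50% layer there to catch denser organelles.
4. Both interfaces will be recovered separately by side puncture and probed for mitochondrial, endoplasmic reticulum and endosomal markers.

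We will extract the treated fraction containing the mitochondrial peak, provided micrographs show both membranes intact. Purity will be reported as mitochondrial area divided by the area of all cellular material, since depth alone cannot establish it.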